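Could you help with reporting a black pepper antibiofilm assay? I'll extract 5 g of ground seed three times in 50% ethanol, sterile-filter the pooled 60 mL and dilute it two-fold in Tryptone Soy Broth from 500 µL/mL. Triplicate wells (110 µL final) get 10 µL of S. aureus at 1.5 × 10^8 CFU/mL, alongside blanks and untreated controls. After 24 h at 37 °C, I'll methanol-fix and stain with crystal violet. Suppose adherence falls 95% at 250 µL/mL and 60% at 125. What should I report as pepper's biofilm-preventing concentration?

Following the extract from seed to well, I notice that the solvent never leaves. Five grams in 60 mL gives about 83 mg of seed equivalent per mL, still in roughly 50% ethanol after filtration. The 500, 250 and 125 µL/mL dilutions therefore contain 25%, 12.5% and 6.25% ethanol. If those concentrations precede the inoculum, the final values are about 23%, 11% and 5.7%.

Is that enough to matter? Below about 1% I would worry little, but S. aureus growth is slowed at around 5–6% and largely stopped at around 10–12%. Those levels line up with both of the supposed effects. Some ethanol will evaporate from a lidded plate, but the bacteria meet the full dose during the hours when they would be multiplying and attaching. Lower ethanol concentrations can even stimulate staphylococcal biofilm, so I cannot apply a simple correction. Untreated controls and blanks capture none of this.

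At the last step, crystal violet reports only the biomass left attached. A well in which little grew looks the same as one in which bacteria grew normally but could not adhere. Piperine and other pepper compounds may contribute, but the 95% fall could be entirely growth inhibition by ethanol, and much or all of the 60% could be too.

I would not report a biofilm-preventing concentration for pepper from these data. I could say only that the ethanolic preparation reduced attached biomass by 95% at 250 µL/mL, with the solvent as the likely main cause. To get a pepper figure, I would evaporate the extract, weigh the residue and redissolve it so that final solvent stays at or below about 1%, checking for precipitation. I would run matched vehicle controls at every dilution, measure growth before staining, and report the lowest concentration in mg/mL that meets a stated inhibition threshold relative to vehicle.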